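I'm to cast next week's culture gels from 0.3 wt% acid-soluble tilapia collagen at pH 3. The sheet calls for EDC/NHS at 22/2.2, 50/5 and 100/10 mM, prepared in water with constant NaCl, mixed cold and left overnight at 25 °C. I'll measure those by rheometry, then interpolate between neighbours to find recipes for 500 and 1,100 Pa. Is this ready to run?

Interpolating means trusting the curve where I haven't measured it, and that trust can fail when a recipe responds irregularly. This collagen does so, for no known reason, when NHS is half of or equal to the EDC, so a calculated dose could miss its target.

Dividing out my three pairs gives 0.1 each time. At that ratio stiffness increases steadily from 22 to 100 mM EDC, and both targets fall inside that span. Nothing on the sheet neutralizes the mixture, either. These are just the conditions in which ordinary interpolation works, so I'll cast the three gels as written and read off my two recipes.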